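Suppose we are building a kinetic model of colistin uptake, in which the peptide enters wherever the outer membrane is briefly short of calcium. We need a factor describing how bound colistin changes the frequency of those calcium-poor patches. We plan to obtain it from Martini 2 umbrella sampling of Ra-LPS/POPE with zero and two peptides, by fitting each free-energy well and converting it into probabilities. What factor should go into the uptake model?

Begin with what is sampled. A smoothly switched calcium count N, in a membrane-spanning cylinder of radius r = 1.2 nm, defines ξ = N/(πr²). Unbiasing the windows gives the molar free energy F(ξ) = −RT ln P(ξ), up to a constant.

Near the minimum, fit F = k(ξ − ξ₀)² + c. A density lying Δ below ξ₀, within the fitted range, then has relative probability exp(−kΔ²/RT). At equal Δ, the desired factor is exp[−(k₂ − k₀)Δ²/RT], with subscripts denoting loading. The sign of k₂ − k₀ therefore decides whether bound colistin promotes or suppresses entry in our model.

However, P counts every sampled configuration at a given ξ, whatever its state. Depletion freezes this membrane's ions, core sugars and water, so

F(ξ) = −RT ln[P(ξ, mobile) + P(ξ, frozen)].

With colistin, the frozen term takes over at milder depletion. The two fits can thus describe different terms, which overlap and convergence in ξ do not test.

Colistin roughly doubles k in Martini 2. Attributing that to the frozen term is the assumed step: it is likely, but the parameters could also raise k directly. Atomistically, nothing freezes and one peptide lowers k by around 15%, which would put the factor on the other side of one. Resolution and parameters could each contribute to the difference.

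Separating the terms requires a second observable. Frozen material barely moves, so compute the mean lipid A phosphate RMSF = √⟨|x − ⟨x⟩|²⟩ for every window at both loadings, and plot it against ξ alongside the unbiased, peptide-free value. Stationary beads also concentrate their time-averaged density. Hence, in fitted and low-RMSF windows, map headgroup water over equal intervals, such as the final microsecond, and look for sharp spots.

Baseline mobility across both fits supports the factor within Martini 2. Frozen windows mean that it must be reported as confounded. Refitting over a jointly mobile range is the first thing to try, although that range may be absent or give the same result.

We therefore screen the windows before calculating the factor, and leave it as an undetermined parameter until another force field confirms the sign of k₂ − k₀.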